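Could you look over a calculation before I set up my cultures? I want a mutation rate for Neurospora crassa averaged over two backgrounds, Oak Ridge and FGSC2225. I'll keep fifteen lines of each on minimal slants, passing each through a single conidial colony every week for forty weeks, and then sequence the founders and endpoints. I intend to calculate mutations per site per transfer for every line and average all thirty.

Your calculation is fine. FGSC2225 distorts a typical rate when mutations are counted across a sexual cycle, because its genome undergoes very little repeat-induced point mutation (RIP), and averaging it with a proficient mate roughly halves that mate's rate. Your lines pass only through conidia. RIP is confined to the sexual cycle, so neither founder needs testing for it.

Call mutations against each line's founder, divide by callable sites and by forty transfers, and average the thirty rates as planned, with a confidence interval based on variation among lines.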